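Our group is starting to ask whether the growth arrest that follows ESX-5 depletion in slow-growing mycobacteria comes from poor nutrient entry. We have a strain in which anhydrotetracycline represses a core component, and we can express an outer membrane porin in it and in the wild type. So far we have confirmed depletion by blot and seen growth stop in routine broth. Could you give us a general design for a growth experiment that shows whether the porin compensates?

Your most important decision is to add neither zinc nor copper to the test medium. Routine 7H9 supplies roughly 3.5 µM zinc and 4 µM copper, and either can hold back a porin-expressing knockdown, so you would underestimate compensation even in a copper-free version. Its iron does not have this effect.

Start by weighing out, for each litre, 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of monosodium glutamate and ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, and 0.5 mg each of biotin and CaCl₂. Supplement only with 0.5% glycerol and 0.01% tyloxapol, using no Tween or albumin. Even wild type will grow more slowly and plateau lower, so never compare strains across media. Should growth be unworkable, put in 40 mg/L ferric ammonium citrate first.

Next, arrange eight conditions by crossing conditional strain or wild type, porin or empty vector, and drug or no drug. Use identical antibiotics, as kanamycin can bind copper. Set up glycerol-free flasks alongside. Treat the repressed arms with 100 ng/mL anhydrotetracycline for three days, wash all arms, dilute to OD600 0.01, and renew the drug every week.

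In parallel, return zinc, copper and iron individually at their 7H9 levels. Watch the unrepressed conditional pair closely. If the porin version lags, consider metals before judging rescue. Wild type with the porin can look perfectly healthy in the same broth.

Finally, conclude that the porin compensates only if the depleted porin strain keeps pace with unrepressed controls, the depleted vector strain remains inhibited, and the glycerol-free flasks stay flat. Blot again for depletion and verify that the cells still make PDIM, a lipid whose loss increases permeability by itself. Outgrowth after a long delay may come from suppressors or adaptation.

This advice rests on a single M. tuberculosis strain with MspA on glycerol, and no toxic threshold is known. It may not hold in M. marinum, so let your add-backs decide.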